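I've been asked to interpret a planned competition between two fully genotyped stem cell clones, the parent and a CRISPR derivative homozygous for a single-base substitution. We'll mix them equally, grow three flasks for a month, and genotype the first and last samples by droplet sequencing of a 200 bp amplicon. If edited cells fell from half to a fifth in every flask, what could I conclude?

I'd be inferring scarcity from what a sequencing workflow returns, and workflows can consistently shortchange certain sequences. Assemblies built from short reads can omit whole gene clusters from GC-rich bacteria, possibly through library bias or collapsed repeats.

The droplet counterpart is undercounting of deletions beyond about 40 bp despite intact primer sites, perhaps because shortened products are recovered poorly. That requires an allele with a stretch missing. My two clones differ by a substitution, so both yield 200 bp products, and there is no deletion to lose.

I'd take the decline at face value. I would report the three flasks' proportions and conclude that this edited clone competes less well than its parent under our culture conditions.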